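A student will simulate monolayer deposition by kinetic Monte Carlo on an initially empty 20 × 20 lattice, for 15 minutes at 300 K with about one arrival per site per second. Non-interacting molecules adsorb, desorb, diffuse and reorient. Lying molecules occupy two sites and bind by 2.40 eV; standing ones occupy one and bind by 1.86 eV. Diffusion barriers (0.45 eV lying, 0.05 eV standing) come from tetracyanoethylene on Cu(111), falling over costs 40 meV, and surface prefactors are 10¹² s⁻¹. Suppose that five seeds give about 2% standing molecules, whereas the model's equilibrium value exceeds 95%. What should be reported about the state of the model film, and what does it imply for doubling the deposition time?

Let's start with the energies. Two standing molecules bind by 3.72 eV in the space where one lying molecule gains 2.40 eV, so a crowded equilibrium film stands. On an empty surface, though, lying wins by 0.54 eV, and we fill the lattice with mostly lying molecules within seconds. With kT near 0.026 eV, even standing molecules desorb at only about 10⁻¹⁹ s⁻¹, so desorption cannot reopen it.

Could reorientation convert the film anyway? Standing up costs 0.58 eV and happens roughly 200 times per second, which looks promising. But the molecule falls back at about 2 × 10¹¹ s⁻¹, leaving the freed site open only about a billionth of the time. We need an arrival during that opening to lock in the change. With 200 molecules, one arrival per site per second and 900 seconds, we expect roughly 10⁻⁴ to 10⁻³ conversions per run. Diffusion might separate the vacancy from the standing molecule and extend its life, but the packed layer restricts this, and we would need an enhancement of a thousandfold or more to gain even one conversion.

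We should report a kinetically trapped, predominantly lying monolayer, with the few standing molecules filling leftover single sites. Agreement between seeds shows that the trap is reproducible, without implying equilibrium. Doubling deposition to 30 minutes should leave about 2% standing, since substantial conversion would take years on this rough estimate.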